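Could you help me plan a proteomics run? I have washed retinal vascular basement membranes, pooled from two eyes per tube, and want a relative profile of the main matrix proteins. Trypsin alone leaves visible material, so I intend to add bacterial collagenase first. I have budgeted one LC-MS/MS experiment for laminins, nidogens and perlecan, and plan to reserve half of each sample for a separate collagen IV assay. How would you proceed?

You should not need to split the samples for a relative profile. Collagenase hides much of the triple helix from a tryptic search, yet collagen IV remains a leading signal when you keep the whole digest, probably because its NC1 domains survive.

1. Suspend each sample in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate at 37°C for 24 hours.
2. Keep all the liquid. Reduce, alkylate and trypsinize overnight, then confirm by centrifugation and microscopy that everything has dissolved.
3. Desalt it all and inject 2 µg in triplicate.
4. Run an ordinary tryptic search, and express each chain and family as a percentage of matrix peak area, leaving out cellular proteins.

Plan on collagen IV giving about a sixth of that area, several times the nidogen 1 signal, with α1:α2 near 2:1. That guide has a narrow basis in human retinal vessels, so try one tube first. If the signal is low, revisit solubilization and the NC1 peptides. Save the separate, calibrated assay for measuring absolute collagen content.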